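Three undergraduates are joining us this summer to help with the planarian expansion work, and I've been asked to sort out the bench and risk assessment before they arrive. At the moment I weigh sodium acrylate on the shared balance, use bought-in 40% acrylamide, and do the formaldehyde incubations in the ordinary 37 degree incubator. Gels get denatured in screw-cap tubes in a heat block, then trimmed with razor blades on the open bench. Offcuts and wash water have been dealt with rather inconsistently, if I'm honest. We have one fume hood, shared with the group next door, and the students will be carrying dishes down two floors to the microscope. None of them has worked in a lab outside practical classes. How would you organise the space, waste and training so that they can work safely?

I'd keep the powders and concentrated stocks away from the students initially, and give them one marked bench with spill trays. Prepare monomer aliquots yourself, since acrylamide is a neurotoxin, probable carcinogen and reproductive hazard that crosses skin. Move acrylate weighing off the shared balance by taring a capped tube, filling it in the hood and reweighing it closed.

Book a daily hood slot with your neighbours for formaldehyde, acrylamide, TEMED and gel casting. The incubator is reasonable for small volumes in sealed tubes inside a gasketed box, opened only in the hood. For denaturation, use heat-rated tubes with headspace, shield the block and let them cool before opening, as hot SDS can spit. Replace bare razors with plastic scrapers or handled safety blades, used in a tray beside a sharps bin. Require coats, eye protection and nitrile gloves, changed immediately after splashes.

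Provide labelled containers for fixative and monomer liquids, spent denaturation buffer and washes, and gels with contaminated plastics. Gels can retain monomer, so all offcuts go into chemical waste. Collect every wash until your safety officer agrees which later ones can go down the drain, and mention the past inconsistency then. Keep bleach out of these containers, including any used for worm culture.

For microscope trips, drain the dishes and carry them in a closed, leakproof box with absorbent lining. Its outside should be clean enough to handle without gloves. Take the lift if permitted.

In week one, demonstrate everything, have them rehearse with dyed water to reveal splashes, then supervise two full runs before signing off each task. Include microscope laser training, the spill kit and eyewash, with 15 minutes of rinsing for exposures. Allow no lone working, and have them fetch you for spills.

Write the assessment by task, covering any worm-killing and bleaching reagents too, and get it approved before they arrive. Offer everyone confidential occupational health advice, including about pregnancy or allergies.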